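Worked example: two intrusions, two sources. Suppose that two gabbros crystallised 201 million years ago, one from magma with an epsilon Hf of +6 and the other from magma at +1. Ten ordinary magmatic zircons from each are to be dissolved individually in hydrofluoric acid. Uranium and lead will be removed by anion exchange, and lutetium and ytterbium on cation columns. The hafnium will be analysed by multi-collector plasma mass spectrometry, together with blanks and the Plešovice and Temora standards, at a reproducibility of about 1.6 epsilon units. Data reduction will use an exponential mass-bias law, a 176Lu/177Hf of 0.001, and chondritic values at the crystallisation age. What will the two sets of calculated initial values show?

Zircon takes on the hafnium isotope composition of its magma, so we expect two groups of initial values, one centred near +6 and the other near +1.

The step that could disturb this is the use of one 176Lu/177Hf ratio for every grain. Real zircons vary, so each will be slightly overcorrected or undercorrected for the 176Hf produced since crystallisation. To see whether that matters, work out the size of the correction.

The decay constant of 176Lu is about 1.87 × 10^-11 per year, so over 201 million years the growth factor, exp(λt) − 1, is 0.00376. Multiplying by 0.001 gives an increase in 176Hf/177Hf of 0.0000038. One epsilon unit is about 0.000028, so the entire correction is only 0.13 units.

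Ordinary zircon strongly favours hafnium over lutetium, with 176Lu/177Hf of roughly 0.0003 to 0.003. A grain at the bottom of that range would come out about 0.1 units too low, and one at the top about 0.3 units too high. Both errors are well inside the reproducibility of 1.6. To shift a grain by the five units separating the magmas, its ratio would have to be nearly 0.04, more than ten times the top of that range. The assumed ratio is therefore adequate.

The two sets will cluster near +6 and +1, corresponding to initial 176Hf/177Hf ratios of about 0.28283 and 0.28269. Individual grains will scatter by a unit or two, and the extremes may approach each other, but averaging ten grains gives each mean a precision of about 0.5 units. The difference will be about 5 ± 0.7 units, clearly resolving the two magmas, with the +6 gabbro carrying the more depleted source signature.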